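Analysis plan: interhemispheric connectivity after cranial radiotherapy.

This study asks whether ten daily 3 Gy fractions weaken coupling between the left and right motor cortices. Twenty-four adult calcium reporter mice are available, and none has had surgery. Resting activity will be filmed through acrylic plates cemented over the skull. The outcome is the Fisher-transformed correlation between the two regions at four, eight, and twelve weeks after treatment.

These correlations come from light that has crossed acrylic and cement. Irradiation can degrade that assembly, lowering signal-to-noise and imitating disconnection. Neither pretreatment recordings nor shams share this damage.

We will therefore randomize mice to radiation or sham anesthesia and implant both arms only after the final fraction. At each visit, we will estimate the irradiated mean minus the control mean, with animal and window ages matched. No change from baseline will be calculated.

Because the optical effect remains unquantified, we will also report reflectance, raw fluorescence, and vessel definition by arm.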